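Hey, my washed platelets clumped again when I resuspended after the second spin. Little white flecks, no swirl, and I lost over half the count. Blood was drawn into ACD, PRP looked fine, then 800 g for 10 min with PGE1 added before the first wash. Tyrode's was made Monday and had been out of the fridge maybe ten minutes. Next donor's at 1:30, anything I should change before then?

My best bet is cold Tyrode's, plus PGE1 wearing off by the second spin. Before 1:30:

1. Warm the buffer to 37°C, since ten minutes out leaves it cold enough to activate platelets.
2. Add fresh PGE1 (1 µM) before every spin, and apyrase (0.02 U/mL) to the resuspension buffer.
3. Check the pH once warm, as bicarbonate buffers drift alkaline. Wash at 6.5 without calcium and finish at 7.4, with fresh glucose and BSA.
4. Spin at room temperature with the brake low, then resuspend promptly with a wide-bore tip.

Check for swirl after each resuspension to locate any trouble. Keep some PRP back, and if clumping recurs, process that with a single spin and 10% ACD. Rest the platelets for 30 to 60 minutes before use.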